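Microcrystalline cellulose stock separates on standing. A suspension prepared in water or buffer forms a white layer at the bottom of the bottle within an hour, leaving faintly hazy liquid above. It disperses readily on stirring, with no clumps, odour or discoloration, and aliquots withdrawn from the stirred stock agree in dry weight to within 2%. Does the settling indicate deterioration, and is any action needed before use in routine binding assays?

No, the settling is normal and the stock is fine to use. Microcrystalline cellulose consists of insoluble particles, typically tens of micrometres across and about 1.5 times as dense as water, so they sink on standing while the finest leave a faint haze. Easy redispersion and dry weights agreeing within 2% show that it is being sampled reproducibly.

The only action needed is to resuspend it fully and keep it stirring while dispensing, preferably with a wide-bore or cut tip. Mix the assay tubes end over end during binding so that the cellulose stays suspended there too.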